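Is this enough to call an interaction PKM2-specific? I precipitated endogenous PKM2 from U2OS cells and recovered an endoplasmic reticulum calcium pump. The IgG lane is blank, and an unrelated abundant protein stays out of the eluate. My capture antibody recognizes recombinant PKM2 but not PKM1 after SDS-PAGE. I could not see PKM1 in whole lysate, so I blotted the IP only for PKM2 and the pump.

Your evidence against PKM1 comes entirely from denatured protein and unconcentrated lysate. The IP exposes the antibody to folded protein, where its selectivity may differ, and can enrich an invisible isoform into a clear band. PKM1 could be bringing down the pump with both your negative controls still passing.

Probe input, IgG and IP lanes with a selective PKM1 antibody, using a duplicate membrane because the isoforms migrate together. Then repeat the whole experiment in PKM2-knockout lysate, blotting for all three proteins. This separates direct capture of PKM1 from its arrival in mixed oligomers with PKM2.

If the knockout input contains PKM1 and the pump but its IP contains neither, you can say that pump recovery depends on PKM2. If both remain above IgG, your antibody cross-reacts and you should call the isoform unresolved. Check whether PKM1 rose in the knockout input, as that could overstate the problem in normal cells.

To resolve an ambiguous result, switch to an antibody validated by knockout IP. Precipitating the pump and blotting for each isoform adds a useful check.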